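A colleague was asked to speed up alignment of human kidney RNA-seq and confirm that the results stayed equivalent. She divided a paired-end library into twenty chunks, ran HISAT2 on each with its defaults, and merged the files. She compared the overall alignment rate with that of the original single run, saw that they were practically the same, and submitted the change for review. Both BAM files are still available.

The check does not establish equivalence, because chunking usually moves alignment rate by less than a tenth of a percentage point. What changes is how the mapped reads are classified. HISAT2 reuses junctions it has encountered, and these probably serve mostly to uncover second placements. Twenty isolated processes each know fewer junctions, so some reads lose their alternatives and are labelled unique.

She should count unique reads, multimapped reads and secondary alignments in both files, then express each difference as a percentage of the original count. The likely pattern is a unique gain of one or two percent, nearly balanced in number by lost multimappers, and about ten percent fewer secondary alignments. She should not present that as an improvement. She should also compare mismatch rates and pair unique reads by name and mate to see how many moved. The expected sizes are not well established across depths and read lengths.

If equivalence is essential, she can repeat both runs with `--no-temp-splicesite` and a shared junction list. That should remove the cause, but it is unproven and needs the same comparison.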